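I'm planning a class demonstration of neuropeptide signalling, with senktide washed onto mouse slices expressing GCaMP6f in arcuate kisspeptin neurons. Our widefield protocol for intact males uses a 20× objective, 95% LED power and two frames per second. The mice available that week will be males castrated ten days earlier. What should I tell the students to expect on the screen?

You'd be borrowing settings from animals in a different physiological condition. How brightly a sensor glows between responses depends partly on conditions inside the cell, so the same reporter line needn't give the same starting image.

Your protocol uses nearly full power because intact tissue is dim. With castrated tissue, the students may well see cells that are already glaring, followed by traces that climb briefly and go flat. They could take that plateau for receptor saturation, or decide that senktide does little, when the camera has simply run out of range.

Castration can raise resting fluorescence in these neurons severalfold, with no apparent rise in indicator protein or spontaneous events. A change in calcium regulation may be responsible, but that hasn't been shown. The senktide response is stronger too.

Rehearse with a slice from a castrated male and one from an intact male, at the full class dose. Leave exposure and gain alone, and dim the LED for the castrated tissue until its baseline histogram resembles the intact one. Something like 5–30% power is a reasonable first guess, though rigs differ. Check that the brightest cells stay below the camera's maximum at the peak, and save that setting for the class.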